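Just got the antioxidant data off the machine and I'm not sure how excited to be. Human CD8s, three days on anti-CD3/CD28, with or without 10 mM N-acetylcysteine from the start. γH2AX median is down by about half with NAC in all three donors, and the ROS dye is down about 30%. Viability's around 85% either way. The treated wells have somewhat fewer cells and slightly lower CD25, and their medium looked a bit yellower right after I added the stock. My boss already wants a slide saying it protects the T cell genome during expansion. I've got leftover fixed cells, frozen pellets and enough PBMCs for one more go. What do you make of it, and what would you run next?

The drop looks real, but my best bet is that NAC slowed activation and cycling. Fewer cells and lower CD25 fit that, and replicating cells carry more γH2AX. The yellow medium suggests acidic stock, which can itself hold T cells back. Lower ROS could reflect either scavenging or weaker activation.

Start with the leftover fixed cells. Stain for γH2AX, DNA content and Ki-67, then compare within cell cycle phases. If the gap disappears, it was mostly proliferation. If it persists in S phase, protection becomes more plausible.

I'd spend the remaining PBMCs this way:

- Use fresh NAC adjusted to pH 7.4 at 0, 1, 3 and 10 mM, plus unadjusted 10 mM to test acidity.
- Add it either from the start or for the last four to six hours, to separate activation effects from direct ones.
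- Include CellTrace Violet, CD25, counts and a 30-minute pulse of 10 µM EdU, so you can compare equally proliferative cells.
- Run alkaline comets or 53BP1 foci as independent evidence of damage.

Save the pellets for phospho-CHK1 and phospho-KAP1 blots if the difference survives gating.

For now, the slide can say, "NAC lowers γH2AX and ROS in activated CD8 T cells from three donors; effects on proliferation are being tested." Less damage at matched proliferation would be worth getting excited about.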